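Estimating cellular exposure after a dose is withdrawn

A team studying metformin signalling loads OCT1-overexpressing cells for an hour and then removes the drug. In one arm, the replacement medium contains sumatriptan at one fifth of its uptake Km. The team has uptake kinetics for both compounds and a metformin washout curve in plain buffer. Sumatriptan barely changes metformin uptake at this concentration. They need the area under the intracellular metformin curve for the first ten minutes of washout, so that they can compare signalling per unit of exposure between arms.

The area depends chiefly on which washout curve is assigned to the sumatriptan arm. Borrowing the buffer curve seems reasonable, since external occupancy is only 17% and uptake is hardly affected. Yet neither observation limits the effect on export. Another OCT1 substrate can leave about twice as much probe in cells within two minutes, possibly by accumulating and blocking the inner face. If that happens here, the borrowed curve would nearly halve the exposure estimate and nearly double the apparent signalling per unit of exposure.

1. Estimate how much sumatriptan could build up inside. Multiply Vmax × S/(Km + S) by time and divide by cell water volume.

2. Revisit uptake with 2 µM probe and 20 µM partner, using each drug in each role. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)].

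3. Retain out-of-range values. Reproducibly negative values provisionally favour greater retention, whereas values above 100% may reflect faster efflux. Confirm enhancement over roughly 0.3 to 50 µM of both drugs.

4. Obtain the missing curve, whatever uptake shows. Load for 60 minutes, wash twice, and add medium with or without sumatriptan. Measure cellular metformin at 0, 0.5, 2, 5 and 10 minutes.

5. Repeat in empty-vector cells and measure intracellular sumatriptan.

6. Inspect the treated-to-buffer ratios. Single-exponential loss requires ln(ratio) = (k_buffer − k_treated) × t, so an early jump followed by a plateau calls for another model.

7. Integrate each arm separately by summing (C1 + C2)/2 × (t2 − t1) over successive samples. Divide each arm's response by its own area.

Until those measurements exist, carry a doubled-retention scenario through the analysis. Evidence for that size is limited to a different pair, and this combination may show no interaction or faster loss. Expect smaller effects where OCT1 expression is low or passive diffusion dominates.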